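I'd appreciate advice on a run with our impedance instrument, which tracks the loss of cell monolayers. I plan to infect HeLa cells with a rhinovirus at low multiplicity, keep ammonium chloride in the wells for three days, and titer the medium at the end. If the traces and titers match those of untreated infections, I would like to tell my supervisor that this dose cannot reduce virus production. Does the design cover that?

Add a single-cycle test, because all your readings share one dosing schedule. For enterovirus D68 in H1HeLa cells, 20 mM ammonium chloride leaves yield normal when present from the end of adsorption, but sharply lowers titer when started at three hours. That isn't established for rhinovirus or multicycle infections, so check directly. Measure your single-cycle growth curve, then start your dose either just after adsorption or midway up the exponential rise. Keep it on, harvest together, and compare titers against drug-free controls with matched medium changes. Take both results to your supervisor.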